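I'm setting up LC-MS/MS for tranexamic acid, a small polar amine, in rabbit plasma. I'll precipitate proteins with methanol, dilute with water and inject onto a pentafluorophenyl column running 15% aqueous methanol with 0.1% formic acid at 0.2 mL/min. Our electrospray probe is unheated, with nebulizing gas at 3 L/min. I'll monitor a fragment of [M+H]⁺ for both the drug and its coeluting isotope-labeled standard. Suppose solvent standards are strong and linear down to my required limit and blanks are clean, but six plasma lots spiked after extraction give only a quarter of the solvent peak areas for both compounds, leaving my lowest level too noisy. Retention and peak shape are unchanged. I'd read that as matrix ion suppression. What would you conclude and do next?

My peak area counts fragments of one protonated ion. To contribute, the drug must stay dissolved, leave the column, escape a droplet carrying a proton and survive to the collision cell. Where could three quarters of it go?

Extraction loss is out because I spiked afterward. An injection solvent mismatch should disturb retention or shape, and neither changed. The unheated probe may struggle with such a watery flow, but strong solvent standards show that it is adequate without plasma. Both compounds fall together across six lots, so something common to plasma is very probably interfering with ionization. The labeled standard rescues the ratio, but it cannot restore lost counts.

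Phospholipids are the usual suspects, yet at 15% methanol they should mostly stay on this column. They could bleed off later, but I wouldn't buy removal plates on that basis. Salts fit better. Methanol precipitation leaves much of the sodium in solution, and a small polar drug is likely to elute near it.

Salt could lower my number in different ways. It could prevent ions from leaving the droplets, or the drug could emerge carrying sodium, invisible to my transition. I know tranexamic acid has a carboxyl group as well as its amine, so sodium adducts are plausible, and the labeled compound would follow suit. My areas cannot distinguish these. Still, sodium adducts often fragment poorly, so chasing them is unattractive, and separating drug from salt would fix either problem. Injecting more extract would just bring more salt.

So I'm confident this is matrix suppression of the protonated signal, and moderately confident that early salts cause it. I'll infuse the drug after the column while injecting blank extract, to see where the signal dips and recovers. Then I'll lower the starting methanol toward 5% to move the peak clear of that dip, changing to hydrophilic interaction chromatography only if it won't move far enough. The fix counts when my lowest level is precise in all six lots.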